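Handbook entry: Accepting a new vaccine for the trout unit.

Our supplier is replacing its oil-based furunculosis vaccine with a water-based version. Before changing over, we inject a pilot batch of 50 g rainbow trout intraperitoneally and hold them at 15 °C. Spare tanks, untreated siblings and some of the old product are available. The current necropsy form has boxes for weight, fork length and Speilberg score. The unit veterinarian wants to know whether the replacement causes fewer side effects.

1. Add separate boxes for pigmentation and adhesions, each graded 0 (none), 1 (single), 2 (moderate) or 3 (extensive). This matters most, because Speilberg scoring counts pigment only at grades 5–6, while trout develop it without adhesions, even after oil-free vaccines.

2. Run uninjected, buffer-injected and old-product groups alongside the pilot. Injection itself can leave pigment.

3. Sample at weeks three and ten. Pigment may fade after aqueous products and build after oil, although evidence for this timing is thin.

4. Note distension before cutting, then open the belly clear of the injection site. Record fluid and vaccine residue separately, since no score captures them. Search the fat under the site, where pigment usually lies.

5. Fix that site with its fat, anterior kidney, spleen, liver and heart, however normal they look. Hematoxylin and eosin reveals inflammation and necrosis, and martius scarlet blue shows fibrin in red. Read against same-day controls, which can also contain fibrin.

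6. Compare each score by Kruskal–Wallis and Dunn's tests within each date. Give affected/examined counts so that every finding stays visible.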